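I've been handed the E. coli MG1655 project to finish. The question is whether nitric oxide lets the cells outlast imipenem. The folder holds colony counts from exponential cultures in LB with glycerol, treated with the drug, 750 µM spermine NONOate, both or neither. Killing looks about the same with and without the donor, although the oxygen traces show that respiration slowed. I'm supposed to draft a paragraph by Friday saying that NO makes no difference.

I can't write that from LB alone. Killing seems to need proton motive force, which cells in rich broth can apparently maintain while NO inhibits respiration, so the oxygen traces settle little. I'll grow and treat cells in minimal salts with 0.4% glucose alongside LB, keeping doses, density and aeration the same. About 50 µM CCCP, with and without imipenem, will show whether depolarization can protect them. I'll also compare membrane potential after 15 minutes of NO, using 1 µM DiSC3(5). If NO depolarizes and protects more in glucose, my paragraph will report medium-dependent tolerance.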